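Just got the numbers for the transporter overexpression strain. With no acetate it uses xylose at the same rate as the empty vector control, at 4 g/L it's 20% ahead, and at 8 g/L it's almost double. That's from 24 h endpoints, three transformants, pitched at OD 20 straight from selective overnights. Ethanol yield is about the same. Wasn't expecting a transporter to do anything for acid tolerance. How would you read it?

My best guess is that transport only becomes limiting under acid stress. Acetic acid costs ATP for proton export, and xylose supplies ATP slowly, so extra uptake capacity could keep stressed cells above their maintenance needs. The dose response and unchanged yield fit that, but endpoints leave some alternatives open.

- The strain may be faster without acetate too. If both cultures nearly exhausted the xylose by 24 h, you'd miss the difference, so check the residuals first.
- If the overnights were on glucose, it may switch to xylose sooner. Acetic acid can slow that switch in yeasts that must induce xylose metabolism, and a transporter already in place might help.
- It may have a shorter lag or better survival, possibly because the overnights reached different growth phases. Matched precultures should remove a growth phase effect.
- The protein may alter the membrane or stress response independently of transport. A transport-dead mutant that still reaches the membrane would test that later.

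Next I'd run all three transformants and controls at 0 and 8 g/L, using washed cells from both glucose and xylose precultures, harvested at the same phase while sugar remains. Sample at 0, 2, 4, 8, 12 and 24 h, measure dry weight, and plate early and late on selective and nonselective agar for survival and plasmid retention. Buffer at the same pH, around 5, and check it afterward, since small shifts change the undissociated acid considerably.

A sustained higher specific rate supports the transport explanation, while parallel curves with an offset point to lag. An advantage only after glucose preculture points to the switch, since xylose-grown cells are already induced. For now, I'd call it improved xylose consumption under acetate stress.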